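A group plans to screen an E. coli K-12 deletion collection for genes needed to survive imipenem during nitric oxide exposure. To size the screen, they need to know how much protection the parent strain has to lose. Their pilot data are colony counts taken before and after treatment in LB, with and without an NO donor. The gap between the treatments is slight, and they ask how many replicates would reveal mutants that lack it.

Begin with what sets the gap. For roughly exponential killing at rate k over time t, survival is S = final CFU / initial CFU = exp(−kt). Protection is then

P = log10(S with both / S with drug) = (k with drug − k with both) × t / 2.303.

Suppose, as seems likely, that k falls substantially only when proton motive force (PMF) falls far enough. NO inhibits terminal oxidases, but in rich broth fermentation or alternative electron acceptors appear to sustain PMF. The two rates then stay close, and P approaches zero even with respiration inhibited. Extra replicates merely measure that small number more precisely. The procedure follows from this.

First, change what sustains PMF while holding the dose fixed. Grow and treat cells in LB and in minimal salts with 0.4% glucose, with density and aeration matched.

Second, P can be large only if the drug kills quickly. Use exponential cultures, run untreated, donor, drug and combined arms, and confirm good killing in each medium.

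Third, test the assumed link independently. Apply about 50 µM of the uncoupler CCCP, alone and with drug. Adjust it and the donor to be nonlethal, since bactericidal NO can synergize with imipenem and invalidates the argument.

Fourth, observe the intermediate variable. After about 15 minutes of NO, read 1 µM DiSC3(5) in buffer containing amino acids or glucose to match the culture. For each medium, compute (F with NO − F untreated) / (F depolarized − F untreated), where F is fluorescence. Values near one indicate strong depolarization, while intermediate values may bring little protection.

Finally, combine the readings. A larger shift and larger P in glucose justify sizing and running the screen there, with conclusions naming that medium. Protection only from CCCP points to dose, donor decay or detoxification. Death despite deep, sustained depolarization undermines the premise.

That premise is thinly tested, and the dye captures only PMF's electrical component. Track growth as well, because growth arrest and unequal NO exposure remain possible explanations.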